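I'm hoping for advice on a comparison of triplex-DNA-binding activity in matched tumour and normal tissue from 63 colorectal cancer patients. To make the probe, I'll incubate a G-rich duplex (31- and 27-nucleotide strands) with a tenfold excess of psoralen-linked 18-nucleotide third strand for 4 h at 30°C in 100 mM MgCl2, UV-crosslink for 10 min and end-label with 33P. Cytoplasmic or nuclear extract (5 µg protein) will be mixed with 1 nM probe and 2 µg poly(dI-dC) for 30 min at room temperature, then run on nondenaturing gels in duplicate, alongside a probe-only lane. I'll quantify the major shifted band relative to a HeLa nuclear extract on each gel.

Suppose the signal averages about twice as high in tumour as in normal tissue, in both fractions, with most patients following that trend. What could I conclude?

Suppose the twofold difference proved reproducible but my interpretation was wrong. The probe-only lane shows that the shift needs extract, and HeLa corrects for variation between gels, but neither tells me which part of the probe is bound. I would look first at proteins recognising ordinary duplex or DNA ends, such as Ku.

To explain the result, those proteins would have to supply much of the major band despite the competitor. Assuming a 20 µL reaction, I have roughly 0.5 ng of probe against 2 µg of poly(dI-dC), a several-thousandfold excess by mass. Even long competitor molecules would supply roughly a hundredfold excess of ends. That should divert most general duplex and end binding. A sequence-specific duplex binder could escape competition, but the third strand occupies the major groove over much of this short target. Excess third strand and high magnesium favour triplex formation, and the psoralen crosslink keeps that strand attached after dilution. I therefore think duplex binding is unlikely to dominate, although competition with unlabelled triplex versus duplex would be a simple way to confirm the assignment.

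I would also consider what equal protein loading represents. Normal bowel can contain more stroma and muscle than tumour does, so cell composition could contribute appreciably. That would affect the explanation for the increase, while leaving the measured activity per microgram valid. An increase in both fractions also argues against simple redistribution or nuclear leakage as its sole cause.

I would conclude that these colorectal tumours contain about twice as much extractable binding activity for this triplex probe per unit protein as matched normal tissue, in both cytoplasmic and nuclear fractions, most likely reflecting triplex-binding proteins. The result would not identify those proteins, distinguish greater abundance from higher affinity, or show that tumours contain more triplex DNA or depend on this activity.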